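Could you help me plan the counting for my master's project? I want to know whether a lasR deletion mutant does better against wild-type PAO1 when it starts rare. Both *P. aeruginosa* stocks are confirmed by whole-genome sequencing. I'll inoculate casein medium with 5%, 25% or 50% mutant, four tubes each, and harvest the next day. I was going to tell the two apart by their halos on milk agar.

Milk agar suits this design. I would want more if you were classifying isolates after weeks of casein transfers, because those populations accumulate rpoS cheaters whose halos look like the wild type's. Your tubes start with two known genotypes that milk distinguishes, and a single day won't let a new rpoS mutant reach a frequency that matters.

Sample every tube at inoculation and at harvest. Spread several dilutions, and use plates on which each zone can be assigned to one colony. Keep plates of the unmixed strains beside you, and read everything at the same incubation time. Score a few hundred colonies per sample, spread over several plates, with extra for the 5% tubes, where sampling error in the mutant count will matter most.

For each tube, call the initial mutant fraction p and the final fraction q. Calculate relative fitness as q(1 − p)/[p(1 − q)]. A value above 1 means that the mutant gained ground. Plot this against p, treating each tube as one replicate.

Go ahead and assign the genotypes by halo, just as you proposed.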